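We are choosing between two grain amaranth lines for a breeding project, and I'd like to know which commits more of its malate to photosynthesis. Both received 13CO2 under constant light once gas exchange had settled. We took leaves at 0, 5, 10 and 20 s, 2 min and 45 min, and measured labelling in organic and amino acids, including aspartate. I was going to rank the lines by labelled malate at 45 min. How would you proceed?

I would rank them using the first 20 s. By 45 min, label may also have reached malate outside the C4 cycle, so those values are only maxima.

For each line, plot every early leaf's unlabelled malate percentage against its unlabelled aspartate percentage and fit y = a + bx. Aspartate tracks the photosynthetic pool, so a estimates the inactive malate and 100 − a the active percentage.

Support comes from grasses and is inconsistent. Check that your aspartate approaches complete labelling, and set each result beside its 45 min value, since they may differ little.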